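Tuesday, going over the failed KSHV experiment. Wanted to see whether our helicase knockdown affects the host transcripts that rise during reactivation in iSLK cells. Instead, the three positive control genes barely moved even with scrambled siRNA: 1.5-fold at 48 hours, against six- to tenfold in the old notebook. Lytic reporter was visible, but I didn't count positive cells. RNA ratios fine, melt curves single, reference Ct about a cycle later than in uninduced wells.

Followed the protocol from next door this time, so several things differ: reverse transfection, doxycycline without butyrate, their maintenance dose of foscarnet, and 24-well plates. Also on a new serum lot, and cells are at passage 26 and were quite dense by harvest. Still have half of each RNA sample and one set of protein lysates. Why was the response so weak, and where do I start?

My best bet is the foscarnet. It inhibits the viral DNA polymerase, so it blocks genome amplification and late gene expression, and any host response that depends on them. The reporter doesn't argue against that: if it's the usual PAN promoter RFP, it responds directly to RTA without replication. Dropping butyrate is a close second, because doxycycline alone often reactivates far fewer cells, diluting the response in bulk RNA.

I'll start with the leftover RNA and measure ORF50, early transcripts (PAN and ORF57) and a late one (K8.1), with no-RT controls and an old successful sample if one survives. Strong early expression with little K8.1 points to foscarnet. Weak early expression too points to poor reactivation, and low ORF50 sends me to the doxycycline or the cells. I'll save the lysates until then, and use one blot for ORF57, K8.1 and the helicase.

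The later reference Ct could reflect some host shutoff, but that would inflate the fold changes, so it can't explain the weak response. It does mean my 1.5-fold may be no induction at all. I'll add 18S to the plate.

Next comes a small pilot without siRNA: doxycycline at 1 µg/ml, with and without 1 mM butyrate (or the old notebook's dose), each with and without foscarnet, plus uninduced wells. If the cells have been maintained in foscarnet, I need to grow them out of it first. I'll seed more lightly, count reporter-positive cells, and measure viral genomes and the three controls at 48 hours. Virus-free iSLK cells given both inducers will show whether the old response was partly butyrate itself.

If the old conditions work, I'll add scrambled siRNA back to check that reverse transfection is tolerated, then repeat the knockdown. If they fail too, I'll thaw an earlier passage under full selection and compare serum lots.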